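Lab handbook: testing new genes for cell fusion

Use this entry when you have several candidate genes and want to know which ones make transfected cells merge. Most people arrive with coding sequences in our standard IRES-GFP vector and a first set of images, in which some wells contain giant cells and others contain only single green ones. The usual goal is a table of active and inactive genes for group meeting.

1. **Retest each negative untagged and alone on its transcript, and base your table on that plasmid.** Downstream IRES-GFP can hide a weak fusogen while the cells still glow. Support for this is qualitative, so compare both formats yourself.
2. Move all candidates into that same backbone if you intend to rank them, so that vector differences cannot distort the order.
3. Put GFP plasmid in separate wells to check delivery without disturbing the test.
4. Include 293T or Cos7, and give every line empty vector and a known fusogen. Negatives mean nothing where the positive control fails.
5. Stain nuclei and F-actin to reveal cell boundaries, then count syncytia. Average two diameters for each of at least 30 across four wells, and apply Kruskal-Wallis and Dunn's tests, which tolerate skewed sizes.
6. Add tags last, since they can also impair fusion. Check each against its unmodified parent at 18 and 48 hours.
7. Enter reproducible disagreements as "fusogenic, construct-dependent detection." If everything fails, enter "no detectable fusion under these conditions" and investigate expression and surface delivery.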